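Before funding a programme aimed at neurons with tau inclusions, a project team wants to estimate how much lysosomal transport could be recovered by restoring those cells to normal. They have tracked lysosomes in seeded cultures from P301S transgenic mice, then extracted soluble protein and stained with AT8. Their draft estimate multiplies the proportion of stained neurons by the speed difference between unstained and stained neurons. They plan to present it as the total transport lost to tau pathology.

Let p be the proportion with inclusions, each slowed by d. Extraction can conceal seed-induced phospho-tau in other cells, so suppose a fraction f of those is equally slowed.

Unstained cells then average fd below normal, and the observed contrast is (1 − f)d. Three different quantities follow:

- The draft estimate is p(1 − f)d.
- Restoring only inclusion-bearing cells recovers pd.
- The total loss is pd + (1 − p)fd.

These agree when f is zero. When inclusions are rare and f is substantial, most of the loss lies outside the targeted cells.

The team should therefore measure unseeded P301S cultures and calculate each group's deficit from that baseline, checking fibril effects in wild-type neurons too. Evidence for concealed pathology is sparse, labs report mixed results, and transport effects need testing, so they should also pilot unextracted AT8. If it distinguishes seeded from unseeded cultures, they should use it to score a separate early-pathology class blind, including the tracked neurite. If staining is high in both, they should keep two classes, defined by MC1, pFTAA or extraction. A neighbour deficit alone cannot distinguish hidden pathology from network effects.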